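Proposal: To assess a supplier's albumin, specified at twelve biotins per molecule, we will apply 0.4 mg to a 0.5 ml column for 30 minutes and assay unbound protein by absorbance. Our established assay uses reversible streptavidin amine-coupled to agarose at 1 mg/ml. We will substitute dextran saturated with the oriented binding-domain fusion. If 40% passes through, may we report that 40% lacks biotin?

Review: This assay reads failure to bind as a property of the sample, yet it carries a load over from one capture material to another. Perfectly good target also escapes once a bed is full. A more efficient ligand is no protection if much less of it is present, as can happen with anchored proteins, probably because their extra parts cover the surface.

The fusion binds about half as much again per tetramer, but reaches only a third of the agarose's density. Your column should fill at about 0.24 mg. Fully labelled albumin would thus give roughly 40% breakthrough, and you could reject a sound lot.

In a bed this size, select the resin by multiplying ligand density by targets bound per ligand. That favours the amine-coupled agarose, at about 0.5 mg per column, so I would retain it. If you prefer the fusion, reduce the load to just under 0.2 mg. In either case, establish capacity by overloading with a known, well-labelled albumin, and stay within 80% of it before interpreting any flow-through.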